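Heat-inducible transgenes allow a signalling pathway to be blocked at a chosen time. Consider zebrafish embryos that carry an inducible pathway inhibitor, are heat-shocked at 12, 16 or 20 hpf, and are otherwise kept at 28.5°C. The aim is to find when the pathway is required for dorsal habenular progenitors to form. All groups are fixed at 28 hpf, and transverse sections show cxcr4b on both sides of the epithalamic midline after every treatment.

These sections cannot define the sensitive period. Bilateral cxcr4b at 28 hpf belongs chiefly to pineal projection neurons and may outlast a treatment that eliminates habenular progenitors. The habenular contribution is normally no more than a few cells on the left.

The heat shocks can stay as they are, but the endpoint must move to about 36 hpf. Because this timing is thinly documented and heat can alter developmental rate, first verify that essentially all stage-matched, heat-shocked, non-transgenic siblings have habenular signal.

Image intact heads dorsally by confocal microscopy, with fluorescent cxcr4b, HuC/D and nuclear labels. Delimit the pineal anatomically and assess each neighbouring habenula on its own. Confirm every treatment with brn3a at 48 hpf, disregarding tectal cells when scoring. Retinal cxcr4b and tectal brn3a serve as staining controls.

A pulse that removes both habenular markers indicates an early requirement, whereas one that reduces only brn3a suggests a later role. Whether missing cells were never specified, were delayed or died must be established separately.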